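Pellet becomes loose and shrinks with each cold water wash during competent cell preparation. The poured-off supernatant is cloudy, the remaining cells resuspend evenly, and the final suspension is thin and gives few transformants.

The cells are most likely being poured away. Pellets pack poorly as salt is removed, because the cells repel one another more strongly, and a cloudy supernatant with an evenly resuspending pellet fits that well. The thin final suspension could account for the low transformant count by itself.

On the next attempt, spin the washes harder and longer, for example at 5,000 to 6,000 g for 15 to 20 minutes at 4°C, within the rating of the tubes. Set the brake low, lift the tubes out as soon as the rotor stops, and remove the liquid with a pipette, leaving a little over the pellet. Conical tubes in a swinging bucket help. If the supernatant is still cloudy, spin it again and pool the cells. Using ice-cold 10% glycerol for all the washes often gives a more manageable pellet too.

Set the final volume by the cells actually recovered. For E. coli, aim for roughly 2 to 3 × 10^10 cells per mL, at which a 1:100 dilution reads an OD600 of around 0.4 to 1, depending on the instrument. A prep that ends up thin can be spun in a cold microcentrifuge and resuspended in less liquid.

Lysis is the less likely cause, since it usually makes the suspension stringy or slimy. To tell the two apart, spin 1 mL of the cloudy supernatant at full speed for two minutes and examine the sediment under a microscope. Plenty of intact cells confirms loss during decanting, while ghosts and debris suggest lysis. In that case, wash in 0.5 M sucrose with 10% glycerol and reduce any glycine or other wall-weakening additive.

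Check the new batch with a known supercoiled plasmid. If the suspension is now dense but still transforms poorly, harvest earlier, at an OD600 of about 0.4 to 0.5, keep everything cold, and add recovery medium immediately after the pulse.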